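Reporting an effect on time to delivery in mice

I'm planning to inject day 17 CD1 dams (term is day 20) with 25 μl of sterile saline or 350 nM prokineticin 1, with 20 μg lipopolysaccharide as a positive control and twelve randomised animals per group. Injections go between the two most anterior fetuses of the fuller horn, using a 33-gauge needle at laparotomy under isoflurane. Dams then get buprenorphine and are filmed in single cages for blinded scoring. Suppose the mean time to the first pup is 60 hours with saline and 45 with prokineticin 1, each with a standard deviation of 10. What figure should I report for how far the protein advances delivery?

Following the protein from the syringe, 25 μl at 350 nM is about 9 pmol, or roughly 85 ng. Some may stick to plastic, leak along the needle track or be cleared from the uterus. Those losses would reduce the exposure, but they would not create a difference from saline, and your result describes the dose administered.

The dam also experiences isoflurane, laparotomy, uterine puncture and buprenorphine, any of which could shift labour. Your saline animals get all of these, so a shared shift cancels in the comparison. It would become a problem if surgery triggered delivery so early that the protein had little room to act. Instead, 60 hours from day 17 puts the controls at about day 19.5, close to your expected term, so a large disturbance is unlikely.

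At the final step, a pup could be hidden or eaten before it is seen. With filming and blinded scoring, that is unlikely to produce anything approaching a 15-hour difference between groups.

Report that prokineticin 1 advanced delivery of the first pup by 15 hours relative to saline-injected controls, with a 95% confidence interval of about 6.5 to 23.5 hours. This comes from a standard error of 4.1 hours and 22 degrees of freedom, giving p of about 0.001. Include both means, 45 and 60 hours, with their standard deviations of 10 and twelve dams per group. No correction for surgery is needed.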